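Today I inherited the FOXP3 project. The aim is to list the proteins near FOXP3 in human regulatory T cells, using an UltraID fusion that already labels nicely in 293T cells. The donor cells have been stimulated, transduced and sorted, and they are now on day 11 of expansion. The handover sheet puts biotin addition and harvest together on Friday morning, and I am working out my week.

Biotin should go in on Thursday evening. The usual 10 minutes at 50 µM can leave no detectable labeling in expanded primary T cells, however well 293T cells perform. I will begin with 500 µM for 16 hours at 37°C, keeping their normal biotin-containing medium throughout, since starvation may stress them. If we later need time resolution, I will try about 2 hours. These figures are provisional, so I will first blot aliquots given 50 or 500 µM for each duration beside cells given no extra biotin.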